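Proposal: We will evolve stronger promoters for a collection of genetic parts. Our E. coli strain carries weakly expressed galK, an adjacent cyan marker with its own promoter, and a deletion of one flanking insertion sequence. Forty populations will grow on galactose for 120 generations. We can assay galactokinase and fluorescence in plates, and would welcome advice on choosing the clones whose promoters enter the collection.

Review: The convenient choice would be high enzyme activity with unchanged cyan, but that treats a missing secondary signal as evidence. Whenever a signal has requirements of its own, true positives can lack it. The biotin-attaching enzyme AirID, for example, looks dead if judged by whether it labels itself, possibly because it offers no accessible sites.

Here, an amplification brightens the cell only if it takes in the marker, which galactose selection doesn't reward. Amplified clones could thus supply your collection with perfectly ancestral promoters.

Your deletion closes only the commonest route. Repeat-independent duplications can still outcompete promoter mutations, and can end between galK and cyan. Choose clones by galK qPCR against a distant single-copy locus, with ancestral replicates setting the single-copy range and as little unselected growth as possible. Sequence the same clones' promoters, and admit a variant only after it raises expression when reconstructed in the ancestor.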